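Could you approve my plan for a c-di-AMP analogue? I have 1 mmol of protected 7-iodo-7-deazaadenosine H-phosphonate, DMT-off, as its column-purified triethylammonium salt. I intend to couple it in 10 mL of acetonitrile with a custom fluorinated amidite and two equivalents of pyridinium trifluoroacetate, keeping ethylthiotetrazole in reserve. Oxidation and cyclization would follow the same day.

Because your intermediate is already deprotected, you have left out a treatment that it would normally receive. Treatments change more than the group they target, so material with the right structure can still be in the wrong state to react.

Your salt is likely to sit largely undissolved in acetonitrile and couple poorly. The reserve activator won't help, and you would lose custom amidite finding that out.

Please run the dichloroacetic acid and pyridine step anyway, because it improves dissolution, although the species it produces is uncertain. To the salt in 12 mL of dichloromethane, add 10 mmol of water and 12 mL of 6% acid in dichloromethane. After 10 minutes add 18 mmol of pyridine, evaporate, and strip three times from anhydrous acetonitrile. Don't purify it again. Check that it dissolves at 0.4 M, then add 1.3 mmol of amidite, diluting to 0.1 M, with neither activator.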